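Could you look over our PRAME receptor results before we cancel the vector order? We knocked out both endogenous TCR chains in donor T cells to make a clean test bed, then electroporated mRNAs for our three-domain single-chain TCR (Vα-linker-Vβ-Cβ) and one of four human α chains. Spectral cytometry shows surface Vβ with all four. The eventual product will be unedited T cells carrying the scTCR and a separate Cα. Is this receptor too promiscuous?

Don't cancel yet. Your knockout removed the β chains that would normally capture α, and you left out Cα. Rescue by all four is expected under those conditions.

First, restore competition. Repeat each α, and the parental one, with a nonparental, full-length β from a different Vβ family. Place the Vβ signal on a scale where scTCR alone is zero and scTCR plus Cα is one. It may fall severalfold. Also add Cα to each α, with and without β, and look for well-preserved multimer binding.

Second, run those conditions with a CDR3α point mutant, having verified that with Cα it reaches the surface but cannot bind. Binding recovered with parental α measures true Vα replacement.

Third, compare mutant plus parental α against mutant plus Cα in unedited cells, using multimer, titrated peptide and PRAME-expressing targets.

Consider rejection only if mispairing survives competition and a disulfide between Vα and the linker's C-terminal end fails to help. Supporting evidence is slim and sets no threshold, so use your replicate variation, and assess clinical safety separately.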